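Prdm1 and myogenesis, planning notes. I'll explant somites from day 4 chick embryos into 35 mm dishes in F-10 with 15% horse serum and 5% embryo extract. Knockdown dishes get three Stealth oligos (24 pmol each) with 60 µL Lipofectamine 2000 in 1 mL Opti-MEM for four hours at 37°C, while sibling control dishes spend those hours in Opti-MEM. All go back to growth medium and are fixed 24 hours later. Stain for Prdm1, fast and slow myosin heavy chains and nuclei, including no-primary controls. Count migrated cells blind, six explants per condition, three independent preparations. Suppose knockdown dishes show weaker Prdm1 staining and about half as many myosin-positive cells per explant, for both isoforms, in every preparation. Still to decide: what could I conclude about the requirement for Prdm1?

Weaker staining suggests the oligos worked, but the dishes differ in more than Prdm1, because the controls receive neither lipid nor RNA. Could transfection alone halve the count? A 35 mm dish usually takes roughly 5 to 10 µL of Lipofectamine 2000, so 60 µL in 1 mL is a very heavy dose for primary cells. Cell death or reduced outgrowth could easily lower fast and slow counts together, and sick cells might also stain less for Prdm1. Blind counting and three preparations would simply reproduce that bias.

Myosin-positive cells as a fraction of all migrated nuclei would help show whether there are just fewer cells, although toxicity can impair differentiation too.

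Titrate the lipid down, then repeat with a non-targeting Stealth control at 72 pmol and identical lipid, plus a lipid-only dish. Score total cells and death, and test the three oligos separately.

As designed, the result would show only that the whole transfection treatment reduces myosin-positive cell numbers. I could not conclude that Prdm1 is required.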